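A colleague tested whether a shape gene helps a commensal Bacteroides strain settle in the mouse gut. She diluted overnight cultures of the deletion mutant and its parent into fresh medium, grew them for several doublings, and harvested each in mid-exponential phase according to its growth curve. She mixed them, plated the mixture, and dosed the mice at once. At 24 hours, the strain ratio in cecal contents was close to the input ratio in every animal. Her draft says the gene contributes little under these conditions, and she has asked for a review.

A neutral result for a shape mutant deserves a second look when the animals received stationary-phase cells. Some mutants regain a normal form when growth stops and may meet gut stresses in that state, so an overnight dose can hide a substantial defect. Here the overnight cultures were only starters. Both strains had been dividing for several generations when they entered the mice, so that concern does not apply, and the ordinary analysis can go ahead.

1. Take the input ratio of mutant to parent from the plates of the actual dose. Colony counts are the right basis because cell shape can change the number of viable cells per unit of optical density.

2. Work out the same ratio for each cecal sample, using countable plates and correcting for dilution.

3. Calculate a competitive index for each mouse as CI = (mutant/parent recovered) / (mutant/parent inoculated).

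4. Take the logarithm of each CI, so that a halving and a doubling carry equal weight. Calculate the mean and its 95% confidence interval. Repeat plates from one mouse do not count as additional animals.

5. Convert the mean and its limits back to the original scale. This gives the geometric mean CI and its interval.

6. Look at the lower limit, which shows how large a disadvantage remains compatible with the data. A narrow interval around one supports a small contribution, while a wide one leaves the question unsettled.

7. Plot the individual values and report the summary with the host, sampling site, time, and inoculum phase.

Provided the interval is narrow, her reading is right, and she needs no further animals to support it. Suitable wording would be: "With exponential-phase inocula, deletion of the gene had little effect on competitive colonization of the mouse cecum at 24 hours."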